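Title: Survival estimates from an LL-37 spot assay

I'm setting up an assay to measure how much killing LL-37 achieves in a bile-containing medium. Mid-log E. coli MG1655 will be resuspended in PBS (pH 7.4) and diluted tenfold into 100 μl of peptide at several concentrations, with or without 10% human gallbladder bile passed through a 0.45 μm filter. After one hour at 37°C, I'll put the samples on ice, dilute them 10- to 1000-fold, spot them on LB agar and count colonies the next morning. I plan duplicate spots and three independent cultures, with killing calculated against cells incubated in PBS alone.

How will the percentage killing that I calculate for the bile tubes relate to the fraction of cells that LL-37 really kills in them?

Your calculated survival is the fraction surviving LL-37 multiplied by any change that bile alone makes relative to PBS.

Bile could inflate killing through its detergents. At 10%, you will have roughly 5–20 mM bile salts, but E. coli tolerates this range well through its outer membrane and efflux pumps. Substantial killing within an hour is unlikely, and dilution lowers exposure further before plating.

Bile could instead hide killing by feeding the cells. A full extra doubling would turn a true 90% kill into 80%, and 50% into zero. However, doubling takes roughly 20–30 minutes in rich broth, whereas these cells face dilute nutrients, a shift-down lag and detergent stress. I would expect considerably less than one extra doubling, which matters mainly when killing is weak.

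Bile micelles also greatly outweigh micromolar peptide and may sequester it, but that would be a real reduction in killing, which your counts would correctly report.

Your percentage should therefore approximate the fraction that LL-37 really kills, especially where killing is strong, and it may well be lower with bile than without. Include a peptide-free bile tube to confirm the baseline for your donor's sample, and use it as the denominator if it differs from PBS.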